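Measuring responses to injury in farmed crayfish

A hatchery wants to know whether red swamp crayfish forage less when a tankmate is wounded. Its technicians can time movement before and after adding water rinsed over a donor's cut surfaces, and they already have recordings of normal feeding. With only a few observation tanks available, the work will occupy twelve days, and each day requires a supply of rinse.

The customary daily killing of a donor consumes twelve animals and entangles donor with date. Northern crayfish rinse tolerates both dilution and about a month of freezing, suggesting a three-animal alternative. Pool 100 mL of filtered rinse from each of three donors, and freeze daily portions at −20°C immediately. Dilute each tenfold on thawing, and use it within 3.5 hours at 20 mL per 10 L. Because laboratories disagree and species may differ, first confirm that frozen rinse slows red swamp crayfish as fresh rinse does, with water as the control.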